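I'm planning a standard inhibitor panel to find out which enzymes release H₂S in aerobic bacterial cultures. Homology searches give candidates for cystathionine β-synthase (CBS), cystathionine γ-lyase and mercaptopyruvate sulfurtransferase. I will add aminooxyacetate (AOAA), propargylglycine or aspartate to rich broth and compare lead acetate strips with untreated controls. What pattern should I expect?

If the γ-lyase is the main source, expect much lighter strips with propargylglycine, little change with aspartate, and probably darker strips with AOAA.

It is tempting to assume that each inhibitor either lowers the signal or does nothing. However, net H₂S = production − consumption, and bacterial CBS candidates are often the sulfide-consuming cysteine synthases CysK and CysM. AOAA attacks their pyridoxal phosphate cofactor, so more sulfide can escape, even at low doses in rich broth.

1. Sort your candidates into producers and consumers by annotated reaction. A genuine CBS producing sulfide could make AOAA lighten the strips.
2. Start with 50 μM AOAA, 7.5 mM propargylglycine and 3 mM aspartate in separate cultures.
3. Expose 2% lead acetate strips for about 20 hours, keeping controls pale enough to reveal an increase. Normalize to cell density and quantify with methylene blue.
4. Compare with deletion and complemented strains, including cysK.

That last step matters because the AOAA explanation rests on indirect evidence from a single species. Increases after both inhibition and deletion would point to a sink in yours.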